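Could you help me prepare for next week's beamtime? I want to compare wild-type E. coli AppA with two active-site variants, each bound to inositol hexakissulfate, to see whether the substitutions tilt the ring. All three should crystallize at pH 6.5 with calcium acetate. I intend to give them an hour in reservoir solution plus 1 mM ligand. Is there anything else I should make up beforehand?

Yes, make up a separate acidic soak, or you risk coming home with three empty active sites. Expect this ligand to inhibit AppA about a hundredfold less well in pH 5.5 acetate than in pH 3.0 glycine. Weak binding is probably why simple soaks of pH 6.5 crystals show nothing. The following recipe gives the complex with wild type and several active-site variants.

On the day, mix 0.6 M glycine pH 3.0, 20% PEG 3350, 20% glycerol and 9 mM ligand, taken from a 30 mM stock warmed to 42 °C. Leave the calcium acetate out. Give the crystals 10–25 minutes at 16 °C, then pass them through the same mixture made with 22% PEG 3350 and 30% glycerol before freezing.

Screen the diffraction, and answer any damage with a briefer soak or a gradual pH drop. Before comparing tilts, require omit density for the whole ligand and fix its orientation from the axial sulfate. Treat all three proteins this way, keeping them at pH 3.0 right up to the liquid nitrogen.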